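Dear student,

Seeing faint antibody staining of HIV capsids in a nucleus, you might decide that they had fallen apart. In fact, a host protein envelops them. A drug that dislodges it restores staining in HeLa-derived cells, yet T cells require methanol extraction as well, and nobody knows why.

You might likewise blame an antibody fragment for splitting the virus's three-part envelope protein, if microscopy showed it attached only to separate subunits. Probably its foothold is just tucked away in the closed assembly. Each time, we are tempted to say that something is gone when it may only be out of reach. Now consider your project.

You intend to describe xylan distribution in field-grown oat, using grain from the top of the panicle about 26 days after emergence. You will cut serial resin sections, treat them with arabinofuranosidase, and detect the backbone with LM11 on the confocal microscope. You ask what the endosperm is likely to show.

You too will rely on recognition after lifting just one obstacle. Wherever a second remains, the target will go on looking scarce, while improvement elsewhere persuades you that the treatment worked.

Your xylan resembles the capsid or the tucked-away site, and your enzyme resembles the drug that isn't enough in T cells. Expect a brighter aleurone and faint lobes, with three to four almost empty-looking layers just beneath the aleurone. You could easily describe a specialized zone without xylan, and be wrong.

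The chemistry differs from the viral cases, so your remedy does too. Those layers label strongly after NaOH, probably because it removes acetyl groups that the enzyme cannot touch. Please swell your sections in 2 M urea for half an hour, wash well, and try 0.1 M NaOH for 30–60 minutes at room temperature. Rinse in PBS until neutral before blocking. Settle on the gentlest treatment at which labeling stops rising and sections stay attached, and examine those beside your enzyme-treated ones before describing any region as lacking xylan.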